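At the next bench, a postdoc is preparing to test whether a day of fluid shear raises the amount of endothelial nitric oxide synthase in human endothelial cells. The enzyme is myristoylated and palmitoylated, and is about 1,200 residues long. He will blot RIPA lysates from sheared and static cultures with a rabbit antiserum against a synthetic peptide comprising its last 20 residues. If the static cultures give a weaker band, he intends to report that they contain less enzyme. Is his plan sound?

Most people would load equal amounts of lysate, probe with the serum and compare the bands, and here that is the right approach.

Peptide sera can mislead when they target the unmodified N terminus of a myristoylated protein. In short Plasmodium calpain fusions, Gly2-dependent acylation blocks one such serum, so intact protein goes undetected. His serum, however, binds the last 20 residues. These lie more than a thousand residues from both the myristoylated glycine and the palmitoylated cysteines, and the chain is denatured. Neither lipid is near the epitope, so the serum already counts acylated and unacylated enzyme alike.

He should run his replicate sheared and static samples on the same gel, transfer, block and probe as usual. He can then measure the unsaturated band at about 135 kDa, subtract background and divide by the lane's total-protein stain.

My recommendation is to proceed as planned, report the sheared-to-static ratio, and read a weaker band in static cultures as less enzyme.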